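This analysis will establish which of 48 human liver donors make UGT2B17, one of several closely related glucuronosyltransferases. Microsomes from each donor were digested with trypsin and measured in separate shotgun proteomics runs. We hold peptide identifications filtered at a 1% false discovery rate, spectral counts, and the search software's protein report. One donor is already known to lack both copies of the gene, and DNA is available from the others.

Accepting every donor with two unique peptides could overstate how many make UGT2B17, because samples lacking a family member's gene can still yield several of its peptides despite false discovery filtering. Requiring zero peptides could leave nobody scored absent. We will therefore judge coverage and abundance together.

1. We will retain peptides matching only UGT2B17 and map them onto the mature protein.

2. The scorable region will comprise residues covered by those peptides in at least one donor. Each donor's coverage will be 100 × residues covered by exclusive peptides / scorable residues. Exported coverage will not be used, since it usually includes shared peptides.

3. We will select non-overlapping exclusive peptides spanning the region and compare each one's counts across donors. Real protein should give substantial signal throughout, whereas background should be scattered and much weaker. The donor lacking the gene will indicate how much background, if any, our workflow produces.

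4. We will plot coverage against mean exclusive-peptide count and place cutoffs in the gap between groups. Background can reach roughly half the region, but thresholds must come from our data.

5. Nearly complete coverage with consistently strong signal will be scored present. Patchy coverage with trace signal will be scored absent, even with several unique peptides. Other donors will remain unresolved, including those with strong but partial signal, which could reflect a divergent allele, truncation or fusion.

6. We will repeat the analysis for UGT2B7, an abundant relative expected in every liver. A parallel fall will prompt checks of loading and run quality.

7. Because this procedure has little validation and unknown error rates, we will confirm representative calls by genomic sequencing. Absent will mean no convincing evidence of intact protein, which can include very low expression.

Without clear positives, enough spanning peptides or distinct groups, we will report abundance only. Any follow-up in mixed tandem mass tag batches will use intensity comparisons against known negatives in each batch, with independent confirmation, since negative channels can show nearly complete coverage.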